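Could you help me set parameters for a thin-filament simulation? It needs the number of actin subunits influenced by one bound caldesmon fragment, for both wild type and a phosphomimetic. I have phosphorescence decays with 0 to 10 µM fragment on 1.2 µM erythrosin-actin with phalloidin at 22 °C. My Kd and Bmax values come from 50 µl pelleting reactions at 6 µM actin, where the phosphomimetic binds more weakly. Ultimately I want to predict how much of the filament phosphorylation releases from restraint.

Your simulation needs one more binding experiment first. The reach you fit depends almost inversely on the occupancy you assume, and constants obtained at 6 µM actin may not describe 1.2 µM. If one fragment binds half as much as calculated, its reach will come out roughly halved, and your model will attribute that error to phosphorylation.

1. Pellet both fragments with 1.2 µM erythrosin-actin and phalloidin, in your spectroscopy buffer at 22 °C. Reactions of 250 µl will contain as much actin as your old ones. Test both, since success with one does not vouch for the other.

2. Sample the whole 0 to 10 µM range, and use only these data for v, the fragments bound per subunit. Allow for depletion when fitting. Applying that correction to the old data is no substitute, because it pushes predicted binding at low actin upward.

3. Compare the new points with the old predictions. Evidence for this kind of mismatch is narrow and its cause is unknown, so do not presume that the weaker binder is affected or that any error is exactly twofold.

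4. Calculate θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))] from each decay's initial anisotropy, r0, and final anisotropy, r∞.

5. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 from the sample lacking fragment. Your parameter is n. If a straight line does about as well, you have no grounds for modeling cooperative spread.

6. Test for bundling with turbidity and with FRET between separately labeled filaments, including 20 mM MgCl2 as a positive control. A negative FRET result does not exclude loose bundles.

7. Enter n and the maximal restriction, θ0 − θsat, as separate inputs, since sparse binding reveals only their product. Because n is approximate, run the simulation across its uncertainty range before stating how much filament is released.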